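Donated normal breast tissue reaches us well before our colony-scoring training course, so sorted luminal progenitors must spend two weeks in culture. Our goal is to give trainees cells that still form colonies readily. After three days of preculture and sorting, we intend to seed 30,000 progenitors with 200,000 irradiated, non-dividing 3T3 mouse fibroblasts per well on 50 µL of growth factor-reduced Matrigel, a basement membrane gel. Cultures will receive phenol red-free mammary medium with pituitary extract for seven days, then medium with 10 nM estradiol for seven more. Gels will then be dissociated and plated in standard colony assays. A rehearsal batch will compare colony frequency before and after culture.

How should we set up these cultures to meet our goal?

Two weeks gives luminal progenitors time to differentiate, so the first question is whether these cultures could grow well yet lose their colony-forming cells. Matrigel encourages organisation into acinar structures, and some daughters will mature. However, fibroblasts supply signals that support progenitor survival and growth, and irradiated 3T3 cells are standard feeders for human mammary progenitors. With nearly seven feeders per progenitor, plus pituitary extract, we have substantial support despite the reduced growth factor content of the gel. The feeders cannot overgrow the culture, and although they will gradually decline, they keep secreting after irradiation.

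Estradiol in the second week might seem another push towards maturation. A concentration of 10 nM is enough to occupy most of its receptors, but many luminal progenitors express little receptor, and in responsive breast cells estrogen generally promotes proliferation and supportive signalling to neighbours. We therefore have little reason to expect it to exhaust the colony-forming pool. Leaving out phenol red simply removes a weak estrogenic influence.

Recovery could also affect what the trainees see. Dissociation loses some cells, and surviving feeders could dilute the count, since progenitors make up only about 13% of the cells initially seeded. Those feeders cannot form colonies, though, and their share should fall as the epithelium grows. For teaching, we need only enough colonies to score. As an illustration, recovering just 30,000 epithelial cells with 5% forming colonies would give 1,500 colonies per well, enough for fifteen to thirty dishes. The rehearsal measures colony formation after both culture and dissociation, so a serious loss at either stage should show up before the course.

We should set up the cultures as proposed, with 30,000 progenitors and 200,000 irradiated feeders on 50 µL of Matrigel, seven days in mammary medium and seven with estradiol. We are reasonably confident that the cells will still form colonies readily, and can go ahead with the rehearsal and course as planned.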